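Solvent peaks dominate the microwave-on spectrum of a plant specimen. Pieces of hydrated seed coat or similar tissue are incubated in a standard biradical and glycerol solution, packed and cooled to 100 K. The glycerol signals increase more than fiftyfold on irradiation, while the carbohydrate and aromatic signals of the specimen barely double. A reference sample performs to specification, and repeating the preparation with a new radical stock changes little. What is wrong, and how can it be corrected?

The radical is most likely not getting into the tissue. The glycerol enhancement shows that the radical, glass and microwaves are working, but spin diffusion carries polarization only tens to hundreds of nanometers. Most of a dense, water-repellent seed coat lies beyond that reach.

Cryogrind the tissue as finely as possible, then work about 30 mg into a damp paste with just enough 10 to 20 mM biradical solution. Use D2O/H2O at about 90:10 with little or no glycerol, since it penetrates more readily and plant walls often polarize well without cryoprotectant. Apply a few brief vacuum cycles to displace trapped air, leave it cold for an hour or two, and remove free liquid before packing. If enhancement stays low, try grinding the paste in the radical solution for 10 to 15 minutes and measure again, since soaking alone may not carry radical into dense walls.

Judge the result at 105 ppm and in the aromatic region, because glycerol overlaps the carbohydrates near 63 and 73 ppm. Glycerol depleted in carbon-13 reduces that background. Also try recycle delays of 30 to 60 seconds, even on the existing rotor, as enhancement that grows with delay supports an access problem.

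If waxy or suberized material still responds poorly, dry it and try about 15 mM TEKPol in tetrachloroethane, accepting the loss of native hydration and some lipid extraction. If fine, well-wetted powder shows fast buildup and little enhancement, suspect relaxation by pigment radicals or metals. Check untreated tissue by EPR, and use an EDTA wash if metals are responsible.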